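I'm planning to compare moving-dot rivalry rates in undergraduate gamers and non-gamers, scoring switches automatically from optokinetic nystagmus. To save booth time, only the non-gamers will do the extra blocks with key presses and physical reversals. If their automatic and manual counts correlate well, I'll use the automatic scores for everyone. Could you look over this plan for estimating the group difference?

Your gamers have no reference blocks, so their detection errors will be unknown. At least one such detector overcounts slow switchers and undercounts fast ones despite correlating well with reference counts.

Give both groups the extra blocks, spanning slow and fast rates. Plot automatic rates against key presses and against physical reversals, with the identity line. Call the difference a probable underestimate only if both groups share one flattened line, in slope and offset, on each plot. If errors differ or remain unmeasured, it could be biased either way, so confirm it with another measure.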